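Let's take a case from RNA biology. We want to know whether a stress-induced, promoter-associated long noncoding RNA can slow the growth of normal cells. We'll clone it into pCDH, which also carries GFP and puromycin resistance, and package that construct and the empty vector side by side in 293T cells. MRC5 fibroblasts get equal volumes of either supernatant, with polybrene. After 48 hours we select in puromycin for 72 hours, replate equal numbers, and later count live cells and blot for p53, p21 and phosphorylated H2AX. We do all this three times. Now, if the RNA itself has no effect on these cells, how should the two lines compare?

We should expect the two lines to look essentially alike, with similar live-cell counts and similar, low levels of p53, p21 and phosphorylated H2AX, within the scatter of our three repeats.

Both populations have met the same vector backbone, polybrene and puromycin, and both express GFP and the resistance protein. Whatever stress those cause is shared. Selection removes the untransduced cells, and replating equal numbers means that a difference in how many cells were transduced does not become a difference in starting number.

We might wonder about using equal volumes of supernatant, since the two viruses need not have equal titres, and integration involves DNA breaks that must be repaired. Could one line simply suffer from receiving more virus? For that to matter, the dose would have to be heavy enough to cause lasting arrest, and substantially heavier in one line. Ordinary unconcentrated supernatant typically leaves roughly one to several copies per selected cell, which fibroblasts tolerate well. Integration and its repair are largely over within the first couple of days, whereas we replate on day five and measure later still. The likely direction also helps us: an insert tends to lower titre, so any extra viral burden would usually fall on the empty-vector cells. That would not make an inert RNA look like a growth inhibitor. A modest titre difference should therefore show up mainly in GFP brightness and the number of cells surviving selection.

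So both lines should resume growth at about the same rate after replating. If we instead see consistently fewer cells with the RNA construct, together with more p53, p21 and phosphorylated H2AX, we have good reason to conclude that expressing this RNA slows the growth of these fibroblasts.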